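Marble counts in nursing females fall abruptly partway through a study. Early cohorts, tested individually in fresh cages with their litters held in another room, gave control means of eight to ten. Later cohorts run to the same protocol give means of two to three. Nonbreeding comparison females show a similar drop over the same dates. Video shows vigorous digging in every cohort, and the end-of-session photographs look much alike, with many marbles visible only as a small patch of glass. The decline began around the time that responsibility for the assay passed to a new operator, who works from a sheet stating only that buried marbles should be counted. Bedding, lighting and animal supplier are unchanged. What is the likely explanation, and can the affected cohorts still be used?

The new operator is probably counting only fully hidden marbles, whereas the previous one included those mostly covered. Unchanged digging and photographs, with the same drop in nonbreeders, point to scoring, so the cohorts should be recoverable.

1. Have both operators, if available, count the same twenty coded photographs from both periods. A consistent gap between scorers would confirm it.
2. Define buried as at least two thirds covered, and add example pictures to the sheet.
3. Have two blinded scorers recount every cohort in shuffled order, and check their agreement.
4. Analyse the new counts with cohort as a block, and report the rescoring.

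If photographs are unclear, use final video frames or digging time. Should the drop survive rescoring, check handling and compare treatments only with concurrent controls.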